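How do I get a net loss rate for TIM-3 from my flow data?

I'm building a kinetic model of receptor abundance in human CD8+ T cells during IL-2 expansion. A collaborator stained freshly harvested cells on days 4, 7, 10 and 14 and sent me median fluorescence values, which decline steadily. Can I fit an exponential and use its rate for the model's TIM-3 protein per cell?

**Best answer:** Your rate could have the wrong sign. Unpermeabilized cells reveal only surface TIM-3, and aging effectors can accumulate it internally even as their exterior dims. Ask for paired samples at every timepoint, both stained, fixed and permeabilized, with one then stained again using the same antibody conjugate. That one measures total protein and the other measures surface protein. Subtract matched backgrounds, fit the two series separately by donor, and use the total for abundance. Neither the pattern nor this assay is well established, so check against whole-cell western blots.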